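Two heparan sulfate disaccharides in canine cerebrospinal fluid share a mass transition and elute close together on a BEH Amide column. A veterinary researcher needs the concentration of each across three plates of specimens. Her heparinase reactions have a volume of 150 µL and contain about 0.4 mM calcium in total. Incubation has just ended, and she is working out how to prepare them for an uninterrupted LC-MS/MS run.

Because the transition is shared, each measured area includes any overlap from its neighbor. Accuracy therefore requires lasting separation. Heating and ultrafiltration leave calcium in solution, and calcium is suspected of quickly degrading this column's resolution. It follows that she should chelate it before heating, even though heat stops the enzymes.

For 2.5 mM EDTA, mass balance gives S × v = 2.5 × (150 + v). With stock concentration S = 100 mM, the addition v is 3.8 µL. The evidence is anecdotal, so she should verify resolution with repeated pooled injections.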